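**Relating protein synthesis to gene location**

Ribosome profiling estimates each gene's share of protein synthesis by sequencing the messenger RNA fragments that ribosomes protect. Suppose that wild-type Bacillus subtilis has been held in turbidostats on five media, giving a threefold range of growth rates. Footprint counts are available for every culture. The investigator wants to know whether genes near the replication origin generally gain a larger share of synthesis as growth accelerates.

Begin by gathering every other suitable dataset for the species, because independent data do the most to improve the answer. Slopes from one experiment reflect its media and its measurement errors. Even their signs are unreliable, and together they can conceal or invert a positional gradient. Accept wild-type, steady-state batch or continuous cultures spanning at least a twofold range of growth rates, and aim for dozens of conditions. Proteomics can be combined with profiling if synthesis is an acceptable proxy for abundance. Then proceed as follows.

1. Map all genes to one reference genome. Obtain copy fractions by dividing footprint counts by coding length, or protein mass fractions by molecular weight, and rescaling each sample to sum to one.

2. In each dataset, retain genes detected in at least half the conditions. Add a pseudocount near the smallest detected fraction. Since zeros can then control a fit, repeat the analysis with them treated as missing.

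3. Regress ln(fraction) on growth rate within each dataset, using at least three conditions. Record the slope k and its standard error SE. One pooled regression could mistake offsets between laboratories for growth effects.

4. For genes found in most datasets, calculate Σ(k/SE²)/Σ(1/SE²). Make sure no small dataset dominates through accidentally tiny errors.

5. Correlate these values with distance from the origin. Also report each dataset's own trend and how often the signs agree.

6. Repeat the calculation on about 100 random subsets of conditions at each of several sizes, and plot correlation against size. Noise shrinks correlations, so a curve that has not leveled off suggests that the true association is stronger.

These cutoffs and weights are practical defaults. The result averages over environments, including real regulatory differences, and does not describe any single nutrient limitation.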